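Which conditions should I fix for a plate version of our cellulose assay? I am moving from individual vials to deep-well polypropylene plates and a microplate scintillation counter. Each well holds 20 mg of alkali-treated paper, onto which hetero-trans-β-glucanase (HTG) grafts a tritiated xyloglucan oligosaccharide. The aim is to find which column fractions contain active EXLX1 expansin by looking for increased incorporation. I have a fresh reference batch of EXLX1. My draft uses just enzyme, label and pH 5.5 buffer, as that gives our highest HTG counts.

The setting that matters most is pH, and I would move it to 4.5. High HTG counts are of little use if expansin hardly changes them, which is what happens at 5.5. Your best fractions could read as empty. Stimulation is strongest at 4.5 and moderate around 6–6.8, and a different counter will not alter that chemistry. Nobody knows the reason for the dip, and support for it is limited, so spend your first plate checking it.

1. Assign blocks to pH 4.5, 5.5, 6 and 6.8. Each needs triplicate wells of reference expansin, buffer alone and inactive-HTG blanks. Include expansin without HTG, which should read as background.
2. Dispense 20 µl of phosphate-buffered saline onto the paper, carrying 800 ng of expansin where required.
3. Follow with 10 µl of a mix containing HTG, 1 kBq of label, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Phosphate moves the pH, so tune the succinate using a mock mixture large enough for your electrode.
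4. Seal tightly and leave for 24 hours at 22°C, making sure incorporation is still linear. Quench with 30% formic acid.
5. Treat the papers with 6 M NaOH for 12 hours at 20°C, then for an hour at 100°C. Transfer them to vessels rated for hot alkali and wear a face shield. After a night in running water, load them into a counting plate.
6. For each block, compute R = (expansin − blank) / (buffer − blank). Screen at the pH giving the highest repeatable R with counts comfortably above the blank.

Put BSA in every screening well too. Your fractions contain different amounts of unrelated protein, which might raise counts simply by preventing HTG from being trapped on the paper. Expansin still works with BSA in large excess, so retest your hits with more of it.

Finally, exchange the fractions into the same saline, and rank them against a reference dose curve on each plate, because the response need not be proportional.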